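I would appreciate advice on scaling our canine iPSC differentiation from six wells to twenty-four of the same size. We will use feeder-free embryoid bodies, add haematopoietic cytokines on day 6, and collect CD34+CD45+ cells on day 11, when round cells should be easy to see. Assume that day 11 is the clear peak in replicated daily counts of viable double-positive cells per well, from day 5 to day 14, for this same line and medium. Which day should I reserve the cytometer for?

Reserve it for day 11. Waiting for round cells can cost you the CD34+CD45+ population in one feeder-free canine protocol with erythropoietin added on day 6, where those cells appear mainly on days 6–7 and are undetectable by day 9. Your date, though, rests on replicated counts of the very cells you want, in your own line and medium, and those counts span the early days too. They take precedence over timing from another system. Keep the conditions in each well unchanged and harvest all twenty-four on day 11.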